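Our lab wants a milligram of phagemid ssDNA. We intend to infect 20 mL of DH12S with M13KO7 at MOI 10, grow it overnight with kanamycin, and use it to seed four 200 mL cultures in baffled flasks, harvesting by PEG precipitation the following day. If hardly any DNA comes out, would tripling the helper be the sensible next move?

Your scheme infects once, then relies on many generations to supply the producers. That works only if production is passed on as reliably as the ability to grow. Otherwise, the scale-up yields mostly idle cells.

Your four flasks would contain distant descendants of one small infection. They could yield nothing detectable, possibly because secretion wanes over divisions, though that is unproven. Tripling an already saturating dose would just waste helper.

In this system, output can depend on how many cells you originally infect. Grow all four flasks uninfected to OD600 0.6, which can give several times the yield of infection at 0.05–0.1. Give each about 3 × 10¹¹ pfu, add kanamycin to 75 µg/mL after two hours, and shake overnight without dilution. Not every lab sees this effect, so first compare small diluted and undiluted cultures by running digested particles on a gel.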